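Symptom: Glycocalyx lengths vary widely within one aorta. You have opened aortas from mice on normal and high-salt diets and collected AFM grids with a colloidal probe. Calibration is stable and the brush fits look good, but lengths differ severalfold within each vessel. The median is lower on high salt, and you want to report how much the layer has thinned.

Likely cause: The grids include both coated and bare endothelium. Bare cells often stiffen under load, producing a false short brush and a high modulus. More bare sites will lower even a median while the remaining coat is unchanged.

Remedy: Sort the sites before comparing diets.

1. Restore curves rejected for lacking a modulus plateau, since they may be bare sites.
2. Fit a two-component Gaussian mixture to log length and log deep modulus, meaning the Hertz modulus near maximum load. Use hundreds of curves and the best of many random starts.
3. Give each curve its most probable label. Long and soft means covered.
4. Discard brush parameters from bare sites and take their modulus near contact.
5. For each mouse, report the covered fraction separately from the geometric mean length of covered sites.

Verification: The algorithm always finds two groups, and its labels have not been validated by staining. Check that they map into patches. Partial hyaluronidase digestion should enlarge the bare group while barely moving either cluster's center.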